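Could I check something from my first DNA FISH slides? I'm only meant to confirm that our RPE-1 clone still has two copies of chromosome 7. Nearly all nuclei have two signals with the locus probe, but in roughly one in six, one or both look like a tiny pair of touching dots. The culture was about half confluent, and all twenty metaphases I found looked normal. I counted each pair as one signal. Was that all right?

Yes, that was the right way to count them. The touching dots are almost certainly sister chromatids, which appear once the locus has replicated. A half-confluent culture has plenty of cells in S and G2, so one in six is unsurprising, and the two homologues needn't split at the same time.

The usual convention is to count dots as one signal if they touch or lie less than about one signal width apart. An extra chromosome would generally give a third, well-separated signal.

Together with your twenty normal metaphases, this supports two copies of chromosome 7. If you haven't already, tally about 200 nuclei, note your scoring rule and save a few representative images, and the job is done.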